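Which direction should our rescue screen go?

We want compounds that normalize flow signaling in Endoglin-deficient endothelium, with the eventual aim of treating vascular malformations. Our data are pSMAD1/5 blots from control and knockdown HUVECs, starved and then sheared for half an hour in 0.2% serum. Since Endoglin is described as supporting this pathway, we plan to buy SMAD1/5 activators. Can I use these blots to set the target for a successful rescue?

First establish the defect in ligand-rich, flow-adapted cells, because you may need to lower the signal. Endoglin knockdown weakens acute induction when BMP9/10 are scarce. In 20% serum, expect no detectable difference at 30 minutes and excess pSMAD1/5 at 24 hours. Activators could worsen that excess.

1. Work out your BMP9 supply as serum fraction times roughly 0.5–15 ng/mL. You currently have 1–30 pg/mL, against ALK1's half-maximal point near 50 pg/mL. Using 2% is borderline, while 20% gives 100–3,000 pg/mL. Check your lot by seeing whether added BMP9 still boosts the signal.
2. Bring both groups to confluence in M199 with 20% fetal calf serum, endothelial growth supplement and heparin. Keep them in it throughout, static slides too, without starving.
3. Run 1 and 30 dyn/cm². Approach long high-shear runs through an hour at 2.5, then 30 minutes each at 5, 10 and 20.
4. Lyse separate slides at 30 minutes and 24 hours.
5. For comparison, withdraw serum and supplement from extra slides for four hours, then shear for 30 minutes in 0.2% serum. Add BMP9 back to some, since serum changes many things.
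6. Include long runs with medium preincubated for 30 minutes with 50 ng/mL ALK1-Fc. Trapping BMP9/10 should eliminate the excess.
7. Confirm adaptation. At 24 hours, high-shear controls should be aligned, with more KLF2 and less pSMAD1/5 than low-shear controls. In brief low-serum runs, high shear gives more pSMAD1/5 instead.
8. Compare knockdown with control within every condition, and back up the blots with ID3 and EDN1 transcripts.

Define rescue as a return to the matched control level at 24 hours in rich medium. The reversal rests on modest HUVEC evidence, with neither vessels nor prolonged low-serum flow tested, so reproduce it before ordering compounds.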